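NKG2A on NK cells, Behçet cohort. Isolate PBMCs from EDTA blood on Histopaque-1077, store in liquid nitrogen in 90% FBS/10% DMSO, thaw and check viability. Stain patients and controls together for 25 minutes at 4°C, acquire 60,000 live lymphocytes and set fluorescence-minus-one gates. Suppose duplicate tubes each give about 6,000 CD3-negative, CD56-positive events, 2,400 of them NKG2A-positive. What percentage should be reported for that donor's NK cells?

The denominator is the live CD3-negative, CD56-positive gate, and the fluorescence-minus-one control sets the boundary for NKG2A. Each tube therefore gives 2,400 positive events out of 6,000, with a counting error of roughly 0.6 percentage points. NK cells themselves make up 10% of the 60,000 lymphocytes, which is an ordinary proportion.

Could freezing have distorted the figure, particularly in patients? It would have to strip NKG2A or preferentially kill one NK subset, and to bias the cohort comparison it would have to do so unequally between groups. NKG2A generally survives cryopreservation well, unlike labile markers such as CD62L. Both groups share the same storage and staining, dead cells are excluded, and a general loss of NK cells would lower numerator and denominator together. Nothing here suggests selective loss, so no adjustment is warranted.

The duplicates agree and are averaged to give one value for the donor. Report **40% of NK cells as NKG2A-positive**.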